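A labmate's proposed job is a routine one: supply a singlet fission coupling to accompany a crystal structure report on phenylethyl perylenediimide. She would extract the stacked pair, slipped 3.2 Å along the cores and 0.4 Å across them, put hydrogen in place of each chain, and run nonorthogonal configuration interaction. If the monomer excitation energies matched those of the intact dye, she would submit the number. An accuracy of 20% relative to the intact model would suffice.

Leave an ethyl group on each imide nitrogen when cutting the chains. Keep the first two carbons in their crystal orientation, replace the phenyl with hydrogen, and leave the cores where they are.

The proposal needs this change because hydrogen caps make the computed coupling of this very pair about 40% too small, which is twice her allowance. Her acceptance test would let that through, as the excitation energies are almost indifferent to the trimming. Moving up to methyl leaves much the same shortfall. The rest of the job can stay as proposed, and the report should say which group was retained.

"Can I count on ethyl being good enough?" she might ask.

Yes, for this purpose. With this compound, these slips and this kind of calculation, ethyl lands within roughly 10% of the intact-chain coupling. That assurance stops at this packing, and a differently slipped pair would need its own comparison with the whole chain. Her report concerns only this pair, so she should run it with ethyl and submit that value.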